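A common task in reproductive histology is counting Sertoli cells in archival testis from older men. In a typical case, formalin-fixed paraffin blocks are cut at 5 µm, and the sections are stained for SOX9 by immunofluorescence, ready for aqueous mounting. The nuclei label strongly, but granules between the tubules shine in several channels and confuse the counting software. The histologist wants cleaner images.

The usual first choice is copper sulfate after staining, and here it is correct. Copper needs to precede antibodies in millimeters-thick blocks destined for solvent clearing, where late treatment suppresses labeling. These are 5 µm sections, which generally lose only modest signal. Rinse the stained slides, apply 10 mM copper sulfate in 50 mm-deep jars, using 50 mM ammonium acetate at pH 5 as the buffer, and start with ten minutes. Then wash and mount. Results differ among laboratories, so image an untreated neighboring section identically and confirm that the granules fade while nuclei remain countable.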